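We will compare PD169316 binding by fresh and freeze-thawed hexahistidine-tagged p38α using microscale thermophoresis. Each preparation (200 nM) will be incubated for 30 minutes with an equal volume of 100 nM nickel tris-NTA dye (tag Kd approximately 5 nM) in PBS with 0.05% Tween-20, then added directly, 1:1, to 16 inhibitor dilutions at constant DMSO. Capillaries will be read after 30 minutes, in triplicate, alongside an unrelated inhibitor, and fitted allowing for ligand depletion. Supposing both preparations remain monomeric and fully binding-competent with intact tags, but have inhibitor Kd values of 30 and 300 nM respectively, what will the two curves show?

Let's follow the protein through the tubes. After the first mixing, we have 100 nM p38α and 50 nM dye. With a tag Kd of 5 nM, about 92% of the dye is bound, and 30 minutes is ample for labelling. Adding inhibitor halves both concentrations, to 50 and 25 nM, and the binding quadratic then gives about 21 nM complex, or 85% of the dye.

Could the remaining free dye spoil the signal? It would matter if it dominated the fluorescence or varied along the titration. Here it is about 15%, and PD169316 binds in the ATP pocket, with no obvious reason to compete for the nickel or the tag. We therefore get a constant background that trims the amplitude without moving the midpoint. PBS with Tween contains no strong chelator to strip the label during the wait.

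Meanwhile, the kinase meets the inhibitor. This type of ATP-site ligand should equilibrate well within 30 minutes, and we have stipulated that the protein stays monomeric and competent. Both labelled and unlabelled molecules bind it, so depletion depends on the full 50 nM protein. That is comparable to the tighter Kd, but not so far above it that we lose the affinity information, and our fit allows for it.

We should see two saturable curves of similar amplitude, with the freeze-thawed one shifted to the right. Half-saturation occurs at Kd plus half the protein concentration, so the midpoints will be near 55 and 325 nM total inhibitor, about sixfold apart. Fitting with protein fixed at 50 nM should recover roughly 30 and 300 nM, the true tenfold difference, while the unrelated inhibitor should give a flat response.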